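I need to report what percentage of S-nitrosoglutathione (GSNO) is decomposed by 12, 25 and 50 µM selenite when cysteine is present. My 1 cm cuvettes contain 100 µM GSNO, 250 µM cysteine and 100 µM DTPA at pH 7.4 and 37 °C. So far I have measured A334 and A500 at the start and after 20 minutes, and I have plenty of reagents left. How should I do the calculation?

In mixtures like yours, absorbance at 334 nm can drop as GSNO is used up and then climb again as secondary products form. With cysteine and around 10 µM selenite, the drop takes about five minutes, and the climb settles within roughly a quarter of an hour. Subtracting A500 does not eliminate the new signal. Your GSNO starts at only about 0.09, so a product contribution of 0.04 would make full decomposition read as about 55%. Your 20-minute values therefore cannot give the percentage, and you should repeat the runs as follows.

1. Scan GSNO alone. Add selenite, then cysteine, and immediately begin collecting 250–600 nm spectra every 30 seconds for half an hour.
2. Graph A = A334 − A500 over time and find its lowest point. Your answer depends chiefly on using this value.
3. Compute percent decomposition as 100 × (A_start − A_min)/A_start, and state the time of the minimum. If the curve turns upward, call the result a lower bound, because products may appear before the last GSNO is gone.
4. Examine the spectrum at that time to see whether the 334 nm band has disappeared. An increase in uncorrected absorbance near 480 nm marks the products. They may be colloidal selenium, though that is unconfirmed.
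5. Fit A(t) = c + a·exp(−bt) to the falling portion alone. Compare doses by half-time, ln(2)/b, as all three will probably go to completion.
6. Add runs at 0.5–3 µM selenite, which can decompose most or all of the GSNO with less interference.
7. Run a control without selenite, which should lose little GSNO, and another without GSNO to display product absorbance. Do not assume the latter can be subtracted, since GSNO may affect product formation.
8. Verify release by Griess assay. Nitrite recovery may stop near 70%, so a deficit does not establish that GSNO remains.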